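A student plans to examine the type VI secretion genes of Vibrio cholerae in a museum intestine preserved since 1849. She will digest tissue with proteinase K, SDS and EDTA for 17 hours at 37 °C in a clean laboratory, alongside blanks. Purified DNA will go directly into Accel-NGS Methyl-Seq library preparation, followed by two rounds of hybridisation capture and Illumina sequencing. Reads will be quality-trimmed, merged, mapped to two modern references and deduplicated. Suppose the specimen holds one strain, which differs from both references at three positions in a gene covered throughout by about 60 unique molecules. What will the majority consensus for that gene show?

Standard library methods assume reasonably intact, double-stranded DNA, whereas DNA from 1849 will be short, nicked and partly single-stranded. This kit suits such material because it was designed for DNA broken and denatured by bisulfite. Bisulfite conversion is a separate step that is omitted here, so ordinary cytosines will still read as cytosines.

Deamination during storage could nevertheless mimic mutations, producing C-to-T changes, or G-to-A relative to the opposite strand. To alter a majority call, the same error would have to appear in about 30 of 60 independent molecules. Damage concentrates at fragment ends, which fall at different positions, and a given cytosine lies on only one of the two strands. Even substantial terminal damage should therefore affect only a few molecules at any site.

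The kit also adds a short, low-complexity tail to each fragment, which quality trimming does not specifically remove. Tails can cause terminal mismatches and lost alignments, so they should be clipped. However, they too are scattered across positions, and the stated coverage shows that enough molecules map throughout this gene.

The majority consensus should show the strain's true sequence, differing from both references at the three positions. Nearly all molecules should support each difference, with damage and residual tail bases appearing as scattered minority mismatches.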